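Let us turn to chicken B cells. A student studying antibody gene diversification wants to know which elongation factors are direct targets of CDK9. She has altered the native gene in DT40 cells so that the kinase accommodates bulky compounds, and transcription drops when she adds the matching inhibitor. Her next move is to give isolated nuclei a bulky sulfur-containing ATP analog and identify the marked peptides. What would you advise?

Each mark arises when an engineered kinase meets a vacant site. With little kinase or few vacancies, marks can be too rare to detect, however well the inhibitor works. She should therefore express more of the analog-sensitive CDK9, tagged, in her edited cells, verify its level, and confirm cyclin T binding by immunoprecipitation. This remedy has not been widely tested, so she should blot for increased specific thiophosphate labeling, then validate hits at native expression. She can omit the addition if her existing cells give strong specific labeling and recover known targets.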